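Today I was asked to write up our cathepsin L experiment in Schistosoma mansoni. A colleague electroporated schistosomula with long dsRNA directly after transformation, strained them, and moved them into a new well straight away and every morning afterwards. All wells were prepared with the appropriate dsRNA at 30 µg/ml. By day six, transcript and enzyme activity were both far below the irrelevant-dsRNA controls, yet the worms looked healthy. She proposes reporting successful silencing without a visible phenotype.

Would straining have cut off delivery? It would if the new wells had lacked dsRNA. Such young larvae depend largely on soaking, probably via feeding, which typically removes upwards of three quarters of gut or tegument message. Pulsing and washing spares nearly all gut message and about half of tegument message.

But every well contained dsRNA, so exposure was continuous. Since labs get mixed delivery results, I checked her transcript and activity readings, and both support her. I will write that silencing succeeded with no visible change over six days.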